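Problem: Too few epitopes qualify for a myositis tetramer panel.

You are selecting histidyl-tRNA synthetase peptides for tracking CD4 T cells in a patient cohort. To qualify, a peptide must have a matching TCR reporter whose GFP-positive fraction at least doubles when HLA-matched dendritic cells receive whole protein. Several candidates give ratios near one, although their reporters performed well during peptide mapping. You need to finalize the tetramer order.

Unloaded dendritic cells contain their own synthetase and may display it, so a useful epitope can give a flat ratio. Retest with HLA blockade and isotype, each at 10 µg/mL, including on unloaded cells. If unloaded GFP is high with isotype and drops with blockade beyond replicate noise, keep the candidate. Measure its loaded-minus-unloaded response on that donor's monocytes or PBMCs, where baselines may be lower. This effect's frequency is unknown, so confirm the source through knockdown and donors sharing only the restricting allele before ordering.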